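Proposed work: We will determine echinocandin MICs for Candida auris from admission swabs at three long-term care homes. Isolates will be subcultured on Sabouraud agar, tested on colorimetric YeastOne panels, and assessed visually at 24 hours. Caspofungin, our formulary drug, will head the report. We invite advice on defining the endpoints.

Reviewer's comment: Your panel makes growth visible by way of metabolism. Methods of that kind can underestimate a drug, because cells prevented from multiplying may continue to drive the detection reaction. Here, wild-type C. auris can leave no purple or blue anywhere in the caspofungin row despite inhibition, so your headline figure could overstate resistance in the homes.

Specify the first purple or blue well where one exists. For uniformly pink caspofungin rows, set colour aside and use a magnifying mirror to identify the lowest concentration with about 50% less growth than the drug-free control. Include a validation of this subjective reading against reference MICs and sequenced isolates. Whatever your formulary stocks, also read anidulafungin and micafungin, both by colour, and send isolates exceeding 0.25 mg/L with either for sequencing as possible FKS1 mutants.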